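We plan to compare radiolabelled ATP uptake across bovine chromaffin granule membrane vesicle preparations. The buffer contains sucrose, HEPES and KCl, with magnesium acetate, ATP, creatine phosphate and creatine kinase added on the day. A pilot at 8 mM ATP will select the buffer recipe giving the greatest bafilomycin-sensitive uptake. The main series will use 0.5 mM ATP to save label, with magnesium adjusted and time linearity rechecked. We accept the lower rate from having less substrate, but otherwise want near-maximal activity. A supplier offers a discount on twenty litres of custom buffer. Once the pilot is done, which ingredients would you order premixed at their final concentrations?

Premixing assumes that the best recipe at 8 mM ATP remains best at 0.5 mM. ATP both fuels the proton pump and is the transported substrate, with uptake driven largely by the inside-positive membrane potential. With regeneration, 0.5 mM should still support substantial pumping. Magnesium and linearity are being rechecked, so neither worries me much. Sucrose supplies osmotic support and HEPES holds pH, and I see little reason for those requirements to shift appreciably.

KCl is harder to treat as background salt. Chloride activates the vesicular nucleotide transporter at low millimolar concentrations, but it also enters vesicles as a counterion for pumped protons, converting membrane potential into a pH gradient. Whatever sets the best concentration, can I assume that it is a constant of the transporter? Chloride regulates a carrier whose substrate is also an anion, and at fixed KCl the ratio of chloride to ATP will rise sixteenfold. If either influences how the other binds, the pilot's winner could be too much chloride for the main series. Had both stages used the same ATP concentration, premixing it would be fine.

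That argument only establishes a risk, and the details are experimental findings in these vesicles, based on limited evidence. Uptake rises and then falls with chloride, and the peak moves down as ATP falls. It lies around 10 to 20 mM at 4 to 8 mM ATP, but near 5 mM at 1 mM ATP. Most of the potential survives even when chloride has abolished uptake, so the counterion effect does not explain the collapse. The pilot's KCl will therefore probably inhibit at 0.5 mM ATP, and it cannot be taken out of twenty litres.

I would order only sucrose and HEPES premixed, with the pH set without chloride. Keep KCl as a separate stock and test 0, 2, 5, 10 and 20 mM at 0.5 mM ATP, with regeneration present and a bafilomycin blank at each level. Add the best concentration on the day with the other fresh components.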